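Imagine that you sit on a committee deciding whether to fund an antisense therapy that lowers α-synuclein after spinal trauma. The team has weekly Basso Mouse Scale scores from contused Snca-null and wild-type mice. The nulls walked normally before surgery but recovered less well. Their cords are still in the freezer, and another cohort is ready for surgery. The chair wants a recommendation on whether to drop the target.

Your recommendation depends on whether worse walking means more damage, and here it may not. A lifelong null has altered dopamine signalling, for which it seems to compensate until the cord is injured. It can then trail by around two points while retaining more axons and moving about just as much.

So ask for one experiment before you vote. At one and two weeks after injury, the team should score both genotypes, inject 1 mg/kg of the D1/D5 agonist SKF-81297 intraperitoneally, and repeat the blinded scoring a quarter of an hour later. They should compare the within-mouse gains, with vehicle groups to control for retesting and ten-minute movement recordings to detect general stimulation.

A short-lived gain restricted to nulls, with activity unchanged, suggests that the stepping machinery is present and needs more drive. Have the frozen cords counted for axons and neurons too, since that is how you judge protection.

The evidence for such rescue is slim, and it proves neither dopamine deficiency nor therapeutic benefit. The funding decision should ultimately rest on temporarily suppressing α-synuclein after injury.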